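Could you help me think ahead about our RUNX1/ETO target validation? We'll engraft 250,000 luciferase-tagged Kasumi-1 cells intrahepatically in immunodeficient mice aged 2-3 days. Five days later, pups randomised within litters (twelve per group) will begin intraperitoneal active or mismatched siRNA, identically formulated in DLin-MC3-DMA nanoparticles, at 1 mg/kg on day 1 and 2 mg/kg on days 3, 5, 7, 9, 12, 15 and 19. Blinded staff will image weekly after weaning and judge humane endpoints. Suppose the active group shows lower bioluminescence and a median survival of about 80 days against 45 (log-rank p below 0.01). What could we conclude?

Eight injections and repeated handling could stress unweaned pups or slow their growth. However, both groups receive the same lipid, dose and handling, and randomisation within litters balances maternal care. To explain a 35-day survival gap, harm would have to fall heavily on the mismatch group alone, and it would still not readily explain that group's greater tumour signal. Stunting of the active group is an equally poor explanation for such a large benefit persisting long after dosing.

A second consideration is scope. Treatment begins soon after cells are placed in the liver, where MC3 particles accumulate, so delivery conditions are favourable. This could enlarge the benefit compared with established marrow disease, but it does not bias the comparison between groups.

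The result would support the conclusion that RUNX1/ETO siRNA restrains Kasumi-1 leukaemia in vivo and extends median survival about 1.8-fold, beyond any effect of the carrier or procedure. That is good evidence for the fusion as a therapeutic target in this model, and showing reduced fusion transcript in recovered leukaemic cells would reinforce the mechanism. It demonstrates delayed progression with early treatment, while cure and efficacy against established patient disease remain separate questions.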